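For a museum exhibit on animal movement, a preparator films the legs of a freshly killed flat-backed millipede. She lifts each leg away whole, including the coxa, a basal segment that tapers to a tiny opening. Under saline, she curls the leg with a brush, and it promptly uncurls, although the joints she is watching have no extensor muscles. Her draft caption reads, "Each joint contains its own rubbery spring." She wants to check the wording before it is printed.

The tiny opening in the coxa is the important detail, because it may keep hemolymph inside the severed leg.

**Question 1. Why does this put the caption in doubt?**

Curling a leg that retains fluid raises its internal pressure, which can reopen the joints when the brush lifts. Her film would look much the same with or without springs.

**Question 2. How can she tell the explanations apart?**

She should film equal bends before and after removing the coxa. A sudden change to a slow creep suggests hydraulics. Next she should test one joint, with both adjacent segments cut open at their midpoints. Rapid extension there supports elasticity. If slitting the ventral membrane while preserving the dorsal hinge then stops it, the membrane is implicated.

**Question 3. What could she print if the leg slows and the lone joint stays bent?**

She could write, "Bending this leg probably squeezes fluid inside, which pushes it straight again." The word "probably" belongs because the evidence is indirect and cutting damages tissue. Confirmation would take torque measurements at several angles and known pressures.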